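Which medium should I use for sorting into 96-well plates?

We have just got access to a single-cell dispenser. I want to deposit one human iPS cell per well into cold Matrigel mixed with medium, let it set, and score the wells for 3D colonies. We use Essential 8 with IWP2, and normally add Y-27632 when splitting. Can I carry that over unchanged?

Add albumin too. Essential 8 has none, and a lone cell in gel often dies with only Y-27632 for protection, leaving empty wells that you might blame on the dispenser. Use 1% w/v human or bovine serum albumin plus 10 µM Y-27632 in both the medium mixed with the gel and the overlay, keeping 2 µM IWP2. Expect survival similar to 10% CloneR. You can drop the albumin after 24 hours. People's results are mixed, so first compare colony-positive wells on replicate plates with and without it.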